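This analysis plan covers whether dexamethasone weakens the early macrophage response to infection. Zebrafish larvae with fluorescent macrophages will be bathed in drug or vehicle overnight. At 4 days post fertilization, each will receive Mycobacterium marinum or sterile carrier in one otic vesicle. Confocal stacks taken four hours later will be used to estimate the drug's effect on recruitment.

The primary outcome will be macrophages inside the vesicle plus those in a surrounding band, recorded separately and summed. Interior counts suffice at 3 days, but at 4 days responding cells enter less readily and collect outside, so omitting them could conceal a drug effect.

This pattern rests on qualitative imaging, and no band width is validated. We will therefore fix the edge beforehand, where macrophage density in untreated, infected pilot larvae falls to the carrier-injected level. Within each treatment, net recruitment will be the mean infected sum minus the mean carrier sum.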